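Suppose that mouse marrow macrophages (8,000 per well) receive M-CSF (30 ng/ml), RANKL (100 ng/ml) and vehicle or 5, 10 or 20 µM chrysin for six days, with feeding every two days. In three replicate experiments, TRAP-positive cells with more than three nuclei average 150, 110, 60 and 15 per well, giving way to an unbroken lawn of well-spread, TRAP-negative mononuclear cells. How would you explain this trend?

Let's follow the 8,000 macrophages from plating to counting. M-CSF keeps them alive and dividing, while RANKL drives them to become TRAP-positive precursors, which then fuse. To enter our count, a cell must survive, commit, fuse to at least four nuclei, stay attached and stain. Our counts fall by about 27, 60 and 90 percent, so we need to find where the missing cells went.

First, they could have died or stopped dividing, leaving too few neighbours to fuse with. To explain a 90 percent drop, that should leave visibly sparse wells or rounded, shrunken cells. We have an unbroken, well-spread lawn instead. A modest effect on growth could be hidden there, but there is no shortage of fusion partners.

Next, they could have committed but stalled before fusion. We would then find many TRAP-positive mononuclear cells, yet ours are negative. Could chrysin simply be hiding the stain? The medium is washed away before staining, and an inhibited stain would leave pale multinucleated giants, which is not what replaces our osteoclasts.

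Finally, they could have fused early into a few huge cells, or matured, died and washed off before day six. That can lower counts in these cultures, but we would expect giant cells, remnants or bare patches, with TRAP-positive precursors around them. Feeding every two days also makes exhaustion of the cytokines unlikely. The cells missing from our count appear to be still in the well, as macrophage-like precursors.

So we read this as dose-dependent inhibition of RANKL-driven osteoclast differentiation by chrysin, with half-maximal inhibition at roughly 8 µM. The block comes at or before TRAP induction, upstream of fusion. Weaker signalling through NF-κB or MAP kinases to c-Fos and NFATc1 would fit, although these counts do not identify the molecular target.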